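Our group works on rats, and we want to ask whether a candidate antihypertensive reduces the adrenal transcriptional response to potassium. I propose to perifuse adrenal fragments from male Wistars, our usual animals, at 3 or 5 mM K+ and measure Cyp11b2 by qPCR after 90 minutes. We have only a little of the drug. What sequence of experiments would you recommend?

Save the drug until a pilot in both sexes shows that you have a response to inhibit. In young C57BL/6 mice, this stimulus roughly doubles Cyp11b2 mRNA in female fragments and causes no detectable induction in male fragments. That doesn't establish what rats do, but it makes an untested, all-male design a gamble. A response to dietary potassium wouldn't settle the matter, since living male mice have one too.

Use the mouse procedure as your starting point.

1. Feed males and females a diet containing less than 0.02% K+ overnight. Whether this step is needed is unsettled even in mice.
2. Clean the fat off each adrenal and quarter it. Allocate one gland per rat to stimulation, and reserve the opposite gland as its 3 mM control.
3. Run carbogen-gassed medium over the tissue at 37°C and 0.15 mL/min. Give 30 minutes of equilibration at 3 mM K+, then 60 minutes of vehicle. Continue the vehicle while the stimulated gland receives 5 mM for 90 minutes.
4. Normalize Cyp11b2 Ct values to a reference gene, then take stimulated minus control to obtain each rat's ΔΔCt. Fold change is 2^(−ΔΔCt), so a doubling is about one cycle.
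5. Examine each sex separately, since nonresponders would drag down a combined average.

For the drug experiment, substitute your candidate for vehicle during both pretreatment and stimulation. Retain a vehicle group and add a 10 nM tacrolimus group. Tacrolimus abolishes induction in mouse fragments, so confirm that it does so in yours. Choose group sizes from the pilot's variability and the reduction you need to detect.

Let the pilot decide the animals. If your males show induction, proceed with them. If neither sex does, work on the preparation first. If only females do, spend your drug on female tissue.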